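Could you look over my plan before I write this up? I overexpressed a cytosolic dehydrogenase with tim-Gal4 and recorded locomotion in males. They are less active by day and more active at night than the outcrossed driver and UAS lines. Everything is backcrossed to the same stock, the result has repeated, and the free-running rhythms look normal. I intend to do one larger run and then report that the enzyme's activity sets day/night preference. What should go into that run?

Spend the extra monitor space on flies expressing unrelated proteins. Driving even an irrelevant protein with tim-Gal4 can redistribute activity without disturbing period or rhythm strength. Your two controls make no driven protein, so they cannot reveal this, and it would survive both backcrossing and repetition. It could explain everything you have seen.

1. Cross tim-Gal4 to your enzyme line, UAS-lacZ, UAS-luciferase and a catalytically impaired version of the enzyme. Keep background and copy number the same, and use one vector and landing site if possible.
2. Outcross the driver and each of the four UAS lines, which brings you to nine genotypes.
3. Run about 32 males of each at the same time, for five days in light-dark and at least four in constant darkness.
4. Score each male as (D − N)/(D + N), where D and N are his mean day and night activity. Treat the two lighting conditions separately, and plot D and N too, so you know which one moved.
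5. Compare the lacZ and luciferase flies with their own parental controls. This gives the artifact's direction and size in your hands, for which there is no universal value.
6. Make the decisive test by comparing the dehydrogenase directly with both unrelated proteins, using ANOVA and Tukey's test. It must differ consistently from them and from its parental controls, and differences among the UAS-only lines must not account for the gap.
7. Credit catalysis only if the wild-type enzyme also differs from the mutant at comparable protein levels. Don't use the mutant in place of lacZ and luciferase, because a shared phenotype might mean residual activity, a binding function or expression burden.

If the unrelated proteins give the same shift, write that you found no evidence of a specific effect. Until they have been run, your draft should describe the shift and call its specificity unresolved.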